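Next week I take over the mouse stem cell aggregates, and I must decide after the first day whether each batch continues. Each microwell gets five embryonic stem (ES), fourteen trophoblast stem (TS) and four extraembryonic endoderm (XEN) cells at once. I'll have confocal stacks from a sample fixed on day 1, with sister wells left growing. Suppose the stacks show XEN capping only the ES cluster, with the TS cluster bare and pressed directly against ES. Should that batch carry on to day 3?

XEN sitting on ES alone makes me think of the trouble that comes with too much of it. At something like ten cells per structure, XEN can close all the way around ES and cut it off from TS. The exact dose is uncertain, and labs get differing results, so I should judge our lines from our own images.

The thing to look for would be XEN lying between the other two cell types. In the case I'm imagining, TS is pressed directly against ES, so it hasn't been shut out. Four XEN per microwell is also within the standard range. An early cap on ES with that contact intact is an ordinary stage, and XEN normally spreads over TS later. Discarding the batch would waste good cultures.

So the routine stands. I'll stain the day 1 sample for Oct4 to mark ES, Tfap2c to mark TS and Gata4 to mark XEN. As I go through each stack, I'll record where the two clusters meet, which takes care of checking contact in our hands. The sister wells will stay in the incubator on their normal feeding schedule, with no cells added.

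On day 3 I'll fix those wells and use the same three markers. I'll count a structure as correct when it has one ES compartment touching one TS compartment, with a single layer of XEN around both. I'll look inside each coat, since the outline alone can't tell me what it contains.

I should expect only about one in seven wild-type structures to meet that definition. Most of the others fail because ES or TS forms several compartments, so a modest yield would be no reason to blame the early cap.

Given that day 1 picture, I'll keep culturing to day 3 and seed the next batch with the same numbers.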